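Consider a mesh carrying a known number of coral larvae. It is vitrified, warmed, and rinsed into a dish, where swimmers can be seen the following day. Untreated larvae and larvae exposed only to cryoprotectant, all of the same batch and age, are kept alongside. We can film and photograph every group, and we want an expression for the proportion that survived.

Let N be the number counted before cooling. Each larva leaves no swimmer, one swimmer, or several, because vitrified larvae can apparently crack into pieces with normal shape and motion. If A larvae leave an average of k swimmers each, the swimmer count is S = kA. Hence S/N = k(A/N), with k at least 1.

The usual ratio thus equals survival only when k = 1. Counting cannot establish this: S above N points to splitting, but deaths can hold S below N despite it.

Volume supplies the missing information. A larva divided into k equal pieces gives each 1/k of its volume. Length falls only with the cube root, so thirds remain about 70% as long and must be measured to be recognized reliably. The procedure follows from this.

1. Film at 24 hours, allowing for overnight deaths. Include in S only directional swimmers shaped like controls, whatever ciliary activity other bodies show.

2. Photograph an unbiased sample of about 100 per group against a stage micrometer. Hold each in a shallow well in up to 1 µl of seawater, with the surface flattened to prevent lensing.

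3. Fit an ellipse with semimajor axis b and semiminor axis c, and take the oblate spheroid volume, V = (4/3)πb²c.

4. Compare histograms and medians. A strong fall relative to untreated larvae suggests k exceeds 1, while the cryoprotectant-only group helps expose simple shrinkage.

5. State 100 × S/N with the treated-to-control median volume ratio. When sizes have shifted, this percentage is swimmer yield and only bounds whole-larva survival from above.

Two unvalidated extensions follow. Total volume is number times mean volume, so swimming tissue recovery is 100 × (S/N) × (mean swimmer volume/mean control volume). One can also recount above a threshold, such as the fifth control percentile, showing several thresholds because fragments and whole larvae overlap in size.

Splitting has little direct evidence across species, so check the distributions in yours. None of these quantities establishes settlement, which requires its own assay.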